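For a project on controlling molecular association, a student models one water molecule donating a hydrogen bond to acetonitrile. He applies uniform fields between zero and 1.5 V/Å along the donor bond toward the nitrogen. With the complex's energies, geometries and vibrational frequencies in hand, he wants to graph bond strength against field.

Should he graph the H···N distance? No, because a contact can keep nearly the same length while binding increases.

What should he calculate? He should optimize each molecule alone in every field, dipole aligned, and graph D(F) = E_water(F) + E_acetonitrile(F) − E_complex(F). These references remove the stabilization that the field gives the separate molecules.

Does a donor O–H red shift prove strengthening? It only supports it. Agreement is qualitative above about 0.5 V/Å, while near that field binding may even dip. His complex may have a different onset, which D will reveal.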